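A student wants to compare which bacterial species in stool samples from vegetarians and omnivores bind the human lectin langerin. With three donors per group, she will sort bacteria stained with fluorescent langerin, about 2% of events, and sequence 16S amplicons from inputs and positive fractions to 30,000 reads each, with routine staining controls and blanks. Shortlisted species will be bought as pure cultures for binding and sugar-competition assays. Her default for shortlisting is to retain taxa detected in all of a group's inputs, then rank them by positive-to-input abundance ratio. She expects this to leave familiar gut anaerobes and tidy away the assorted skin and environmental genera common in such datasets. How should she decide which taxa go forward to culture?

The sorted fractions will probably contain little DNA, so reagent contaminants could look highly enriched, and I can see why she wants a filter. But she has blanks to identify those, and staining controls for background fluorescence. So what else would requiring detection in every input remove?

With 2% of events sorted, a species whose cells all bind can be enriched about fiftyfold. Suppose it makes up 0.003% of the stool community. That's about one expected read in the input, against roughly 45 in the positive fraction. Each input has about a 40% chance of missing it, so it passes her filter only about one time in five, even if all three donors carry it. An abundant, weakly binding anaerobe passes every time. She could be discarding her best binders, and chance dropouts could look like dietary differences.

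Would that matter if the casualties were mostly skin and environmental genera? I think it would. Organisms from food, the mouth and skin do reach stool in small numbers, and langerin recognizes surface sugars wherever their owner usually lives. It's also a receptor on the skin's Langerhans cells, so skin bacteria are hardly implausible ligands. A rare binder and a contaminant can both be absent from the input and conspicuous after sorting. Their names won't separate them, but the blanks should help, and her pure-culture assays will test binding directly.

So I'd drop the input requirement and shortlist from the positive fractions, keeping taxa with convincing counts, well above the blanks, in at least two donors, whatever their usual habitat. She should rank them by a conservative estimate of enrichment within each donor, treating an input zero as up to about three reads. Since 16S often can't resolve species, she should confirm ambiguous identities before ordering, then buy the top candidates, including any skin or environmental organisms that earn a place.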